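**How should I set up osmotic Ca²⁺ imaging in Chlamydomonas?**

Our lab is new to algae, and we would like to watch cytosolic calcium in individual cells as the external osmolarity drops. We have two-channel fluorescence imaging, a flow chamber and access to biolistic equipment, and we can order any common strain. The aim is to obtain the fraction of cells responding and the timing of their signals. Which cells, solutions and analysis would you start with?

Use a walled wild type, shock it with nearly pure water, and set your detection threshold about 3% above baseline.

The strain matters most. It is tempting to order a wall-deficient mutant on the theory that freer swelling opens more stretch-activated channels. In practice those cells may give no spikes, whereas you can expect about half to two-thirds of walled cells to respond. Salt can reverse the order, so sensitivity to one stimulus does not predict sensitivity to another. The evidence is sparse and the mechanism unsettled, so always pair a wall mutant with a walled control.

**Prepare the cells.** Shoot in Oregon Green BAPTA and Texas Red as dextran conjugates, allow two hours of recovery, and pick motile cells. Once they attach, flow buffer over them at 3 ml/min. Use 5 mM HEPES (pH 7.4) with 1 mM KCl and about 300 µM free Ca²⁺. At 10 mM Ca²⁺, cells fire unprompted.

**Deliver the shock.** Acquire 3-5 frames per second and change abruptly to deionized water with 50 µM CaCl₂. Twofold dilution is insufficient. If Ca²⁺ and pH must stay fixed, acclimate for an hour in buffer plus 100 mM sucrose, then change to tenfold-diluted, sucrose-free buffer with both matched.

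**Score the traces.** Take R as green divided by red, measuring flagella separately because they fire independently. Apply Savitzky-Golay smoothing (window 5, order 2) and estimate the baseline R₀ by asymmetric least squares. Accept R/R₀ > 1.03 for at least two consecutive frames, and check false positives in unshocked cells. A 10% cutoff would discard most spikes, which average around 6%.

**Verify the signal.** Look for roughly four brief, spatially uniform spikes in the first minute. Chelating external Ca²⁺ with EGTA or adding 10 µM ruthenium red should largely abolish them. In silent wall mutants, test the dye with 120 mM NaCl.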